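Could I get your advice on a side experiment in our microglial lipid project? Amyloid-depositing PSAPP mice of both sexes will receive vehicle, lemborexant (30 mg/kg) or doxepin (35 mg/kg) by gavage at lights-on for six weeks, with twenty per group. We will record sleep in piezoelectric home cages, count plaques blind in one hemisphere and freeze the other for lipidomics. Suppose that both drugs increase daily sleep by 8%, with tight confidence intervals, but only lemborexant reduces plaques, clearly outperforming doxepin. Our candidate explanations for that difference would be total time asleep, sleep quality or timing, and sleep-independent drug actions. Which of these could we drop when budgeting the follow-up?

We would be tempted to cross off total sleep, since equal increases cannot by themselves explain unequal plaque outcomes. Tight intervals make a hidden difference from sampling noise unlikely, blind counting protects the plaque comparison, and vehicle gavage controls for handling. With twenty per group and a clear difference between drugs, we have little reason to doubt the plaque result.

What we have accepted without checking is that the same piezo score means the same amount of sleep under both drugs. The cages infer sleep from stillness and regular breathing. That works well in untreated mice, but doxepin at 35 mg/kg has substantial antihistamine, antiadrenergic and anticholinergic actions. A sedated mouse lying awake and breathing evenly could be scored as asleep. Lemborexant acts differently and could produce different errors, including missed REM sleep, when breathing is irregular.

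Could that be large enough to matter? On a baseline of roughly twelve hours, 8% is about an hour. Misreading just thirty minutes of quiet wakefulness each day would halve doxepin's true gain, leaving lemborexant with twice as much added sleep. Narrow intervals would not reveal this, because the bias would recur in every treated animal. Doxepin does promote real sleep, so the match may be genuine, but these recordings cannot establish it.

The other explanations survive as well. Daily totals hide sleep stages, fragmentation and timing, and the drugs act on different receptors that could affect amyloid or microglia directly. Endpoint lipidomics cannot separate those actions from the consequences of sleep.

We should drop none of the three yet. Budget for EEG/EMG alongside piezo recording in a small PSAPP cohort given vehicle or each drug on the same repeated schedule. Drug-dependent misscoring is only a risk, but it is plausible enough, against an effect of about an hour, that total sleep must stay on our list.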